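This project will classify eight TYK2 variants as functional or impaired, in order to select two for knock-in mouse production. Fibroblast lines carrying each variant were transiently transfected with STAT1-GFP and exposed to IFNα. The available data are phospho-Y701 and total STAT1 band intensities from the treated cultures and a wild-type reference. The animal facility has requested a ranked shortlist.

Ranking will wait until the readout is shown to depend on the receptor. Overexpression can produce Y701 phosphorylation independently of type I interferon, so a severely impaired variant could score as functional and be dropped. This behavior is thinly documented and varies between laboratories for unknown reasons, so it will be checked locally.

Wild-type and IFNAR1-knockout fibroblasts will be tested with and without IFNα after receiving STAT1-GFP, GFP alone or no DNA. Knockout lanes will be quantified, with no presumption that they are empty. Background that follows control DNA and disappears in knockouts will suggest secreted interferon. Background that persists in knockouts and increases with STAT1 dose will suggest overexpression.

The endpoint will be the treated phospho-to-total STAT1 ratio divided by the untreated ratio, which requires new paired samples for every variant. The tagged assay will be retained only if wild-type induction is well above one and knockouts show faint bands with induction near one. Otherwise, the shortlist will rest on endogenous STAT1 in untransfected lines.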